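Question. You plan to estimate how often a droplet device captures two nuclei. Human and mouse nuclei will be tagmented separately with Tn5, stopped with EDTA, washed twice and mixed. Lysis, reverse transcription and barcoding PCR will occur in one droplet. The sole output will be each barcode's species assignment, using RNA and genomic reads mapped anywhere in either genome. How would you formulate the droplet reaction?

Model answer. An earlier enzyme may accompany its substrate into a later incubation, where continued activity would add new products to the old. In this assay, 4 mM MgCl₂ yields more RNA than 2 mM but a smaller share of genomic reads in accessibility peaks, probably owing to residual Tn5 and adapters. For chromatin mapping, one would counter this with 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked adapter complement.

To mislead us here, however, the reaction would have to change a read's species. Extra cuts in a mouse nucleus still give mouse DNA within the same droplet, and reads outside peaks count equally. I would therefore use the ordinary mix without suppressors, choose 4 mM MgCl₂ for RNA yield, reverse-transcribe at 42°C for 90 minutes, and count mixed-species barcodes as usual.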